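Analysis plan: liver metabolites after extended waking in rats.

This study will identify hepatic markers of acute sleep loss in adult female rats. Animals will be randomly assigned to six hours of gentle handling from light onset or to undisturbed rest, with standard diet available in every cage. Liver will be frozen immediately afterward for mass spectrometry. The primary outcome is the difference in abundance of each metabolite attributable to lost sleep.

Measure spillage-corrected intake and weight change first, using each rat's collection-time mean from two baseline days. Despite free food, deprived mice can lose about 5% of their weight, so apparent sleep markers may reflect hunger. Mouse findings vary between laboratories, and rats need their own check.

If weight falls, pair-feeding alone leaves the deficit unmatched. We will add sleeping rats fasted to an equal loss and require markers to distinguish deprivation from both control groups. If intake rises, we will match it or remove food from both groups, still tracking weight because a deficit may persist.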